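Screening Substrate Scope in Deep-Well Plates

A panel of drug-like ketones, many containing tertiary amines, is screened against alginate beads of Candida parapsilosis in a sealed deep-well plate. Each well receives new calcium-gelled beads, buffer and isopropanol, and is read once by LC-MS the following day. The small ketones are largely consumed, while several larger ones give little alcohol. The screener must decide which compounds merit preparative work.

A hasty report would label the weak wells as poor substrates for the yeast, when the calcium gel may be part of the limitation. Freshly made zinc alginate can raise conversion of slow ketones markedly, even when they contain amines, although a very poor substrate may remain poor. Fast positive controls give no warning because they plateau in either gel.

Disposable screening beads should therefore be made with zinc first, since its disadvantage lies in repeated recycling. Split one cell slurry between chilled 2% w/v zinc chloride and calcium chloride baths, making beads 1.5–2 mm across. After a 12-hour cure, wash three times in 50 mM Tris (pH 7.5). Fill paired wells with 0.3 g beads per mL of 25 mM Tris (pH 7.0), 10 mM ketone and 4% v/v isopropanol. Shake at 30 °C and read at 2, 4, 8 and 24 hours.

The effect is unexplained and only narrowly documented, so replicate the pairs and determine enantiomeric excess before advancing any compound.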